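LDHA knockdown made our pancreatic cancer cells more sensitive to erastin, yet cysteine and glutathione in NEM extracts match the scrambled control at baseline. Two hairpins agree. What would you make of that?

My best bet is that the knockdown cells maintain their thiols at rest but run out sooner when cystine import is blocked. A baseline pool says little about turnover, and LDHA loss can push pyruvate into mitochondria and raise oxidant production. Two agreeing hairpins make an off-target effect unlikely.

The other strong possibility is that thiols fall equally fast, but the cells peroxidise their lipids more readily. More respiration could do that, as could more labile iron, weaker GPX4 or FSP1 protection, or less lactate, which can support protective monounsaturated lipid synthesis.

First check that 1 µM ferrostatin-1 rescues the extra death, and that densities match at dosing. Knockdown cells often grow more slowly, and sparse cultures are much more sensitive to ferroptosis. If matching density removes the difference, you have your explanation.

The most informative experiment is then a time course at an erastin dose that separates the lines. Measure cysteine, GSH and GSSG at 0, 2, 4 and 8 hours, with C11-BODIPY in parallel wells. Include ferrostatin-1 in the metabolite wells so that leakage from dying cells doesn't masquerade as depletion. Run an RSL3 dose response alongside, since it inhibits GPX4 without blocking cystine supply.

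Free cysteine might also be lower already. Pyruvate can accumulate after LDHA loss and bind cysteine reversibly as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC), which NEM reverses, hiding the drop. This is speculative in your cells, so check pyruvate and 2MTDC ([M−H]⁻ 190.0180) in 80% methanol extracts without NEM. If both rise, compare cysteine's stable triose phosphate conjugates (1DC and 3GC) as surrogates for the free pool. Measure triose phosphates too, since the knockdown may shift them and confound that readout.

In the time course, faster depletion with little RSL3 shift points to thiol supply or consumption. Follow that with labelled cystine, with and without erastin, to distinguish weaker residual uptake from faster use. Equal depletion with earlier lipid oxidation and greater RSL3 sensitivity points downstream. In that case, try rescue with 10 mM sodium lactate or a mitochondrial antioxidant such as MitoTEMPO, then measure labile iron and phospholipid composition if neither helps.

If neither pattern appears, test cystine-free medium with dialysed serum, because erastin can also act on mitochondrial VDACs. Keep medium pyruvate constant throughout, as it also alters NADH balance and scavenges peroxide. Before publishing, I'd confirm that hairpin-resistant LDHA restores resistance.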